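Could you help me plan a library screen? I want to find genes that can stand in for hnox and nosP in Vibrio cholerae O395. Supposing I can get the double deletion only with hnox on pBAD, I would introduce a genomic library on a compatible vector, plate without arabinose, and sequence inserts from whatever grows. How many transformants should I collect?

You would be calling irrelevant inserts rescuers, because this double mutant grows almost normally even with no hnox plasmid. More transformants would only give more false hits.

Grow yours through several kanamycin-free passages and pick sensitive clones by replica plating. Sequence it before and after, since an unplanned nadC deletion accompanies this mutant. Check any such change by adding the gene back and by knocking it out separately. Drop the growth screen, and look for phenotypes by comparing the cured strain with wild type and both singles, omitting antibiotic and arabinose.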